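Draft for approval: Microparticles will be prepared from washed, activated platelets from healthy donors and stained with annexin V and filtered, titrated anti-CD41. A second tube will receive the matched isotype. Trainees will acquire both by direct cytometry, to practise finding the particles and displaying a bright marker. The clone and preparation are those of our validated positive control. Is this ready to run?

Comments: The baseline comes from a different antibody than the signal does. Since antibodies differ in stickiness, that arrangement can make microparticles appear to carry something they lack, as happens with some leukocyte markers.

For that false discovery to occur, however, the antigen's presence must be in question. CD41 is an established, abundant component of platelet microparticles, and this clone and preparation are already validated. The trainees are only displaying a known positive, so the isotype is an adequate visual reference. Run it as drafted.

1. Stain equal amounts of particles, with both antibodies at the same concentration.
2. Acquire both tubes at the same settings, in calcium-containing annexin buffer.
3. Display annexin V-positive and annexin V-negative events separately.
4. Overlay the positive events from the two tubes, expecting CD41 at very roughly 10 to 70 times isotype.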